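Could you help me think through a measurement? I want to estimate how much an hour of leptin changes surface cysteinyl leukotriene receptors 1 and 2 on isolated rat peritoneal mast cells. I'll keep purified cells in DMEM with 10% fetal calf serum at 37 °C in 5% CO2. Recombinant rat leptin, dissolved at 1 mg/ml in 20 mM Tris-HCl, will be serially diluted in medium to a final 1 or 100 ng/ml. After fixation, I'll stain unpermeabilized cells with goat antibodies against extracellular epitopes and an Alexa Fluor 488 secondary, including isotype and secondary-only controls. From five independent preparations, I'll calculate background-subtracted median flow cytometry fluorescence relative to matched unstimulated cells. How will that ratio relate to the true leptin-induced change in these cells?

The leptin-treated cells receive a little Tris-HCl that the unstimulated cells do not, so the solvent could in principle contribute to the ratio. Going from 1 mg/ml to 100 ng/ml is a 10,000-fold dilution, leaving 2 µM Tris, and the 1 ng/ml dose contains only 20 nM. Effects of Tris on pH or cell behaviour generally require millimolar concentrations, hundreds of times higher or more. The medium contains roughly 44 mM bicarbonate, and the trace of Tris is washed away before staining, so it is not a credible source of distortion.

Non-specific antibody binding to mast cells could be larger and, if left uncorrected, would pull the ratio towards one. The isotype and secondary-only controls measure that background, and subtraction deals with it reasonably well provided the specific signal stands clearly above it.

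The ratio should therefore approximate the true fold change in antibody-accessible surface receptor on a typical cell, with no appreciable bias from the solvent. A ratio of 1.5 would mean roughly 50% more of that receptor after an hour of leptin in this medium. Each receptor should be compared with its own unstimulated value, and the plan can go ahead as described.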